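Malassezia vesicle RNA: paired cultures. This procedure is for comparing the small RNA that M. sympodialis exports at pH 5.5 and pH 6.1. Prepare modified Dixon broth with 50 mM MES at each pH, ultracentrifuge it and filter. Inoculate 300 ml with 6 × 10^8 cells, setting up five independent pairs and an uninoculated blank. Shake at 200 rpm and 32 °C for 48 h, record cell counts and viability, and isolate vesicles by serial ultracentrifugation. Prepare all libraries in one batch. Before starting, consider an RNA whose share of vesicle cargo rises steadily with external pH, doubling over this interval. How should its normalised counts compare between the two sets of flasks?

MES has a pKa near 6.1, so at 50 mM it absorbs roughly 18 mM of acid or base per pH unit at pH 5.5, and 29 mM at pH 6.1. Could 48 h of growth erase the difference? Malassezia lives on lipids and does not ferment sugars to acid, so a modest load is likely. Even 5 mM of net acid or base would move each culture only about 0.2 to 0.35 units, in the same direction, leaving a gap of roughly 0.55 to 0.8. The contrast should therefore survive. Expect the RNA's normalised counts to be about twice as high at pH 6.1 as at pH 5.5, with some scatter among the five pairs.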